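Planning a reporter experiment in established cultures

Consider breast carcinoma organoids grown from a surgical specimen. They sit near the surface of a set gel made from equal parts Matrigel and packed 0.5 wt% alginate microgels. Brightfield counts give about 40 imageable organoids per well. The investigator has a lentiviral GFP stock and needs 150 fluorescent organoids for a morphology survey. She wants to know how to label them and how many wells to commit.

The vector can be added directly to the medium above this gel. Although set Matrigel alone permits almost no transduction, most organoids in the composite can be expected to become positive. Reasoning that Matrigel fills the spaces between particles, or that conventional alginate has small pores, underestimates the yield more than tenfold. The gain appears to come from better vector access, although its physical basis is unproven.

The requirement is calculated as follows:

Wells = labeled organoids needed / (imageable organoids per well × positive fraction).

With a starting fraction of 0.8–0.9, the investigator needs 150 / 36 to 150 / 32 wells, which rounds up to five.

Because support for this estimate is limited to one organoid type and one reporter, a small pilot should establish dose and exposure time. It should include pure Matrigel, suspension transduction and a no-vector control. After a few days, positive organoids are scored across depths, and the measured fraction replaces the estimate. Labeled cells within each organoid are scored separately, since a positive organoid may be only partly fluorescent.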